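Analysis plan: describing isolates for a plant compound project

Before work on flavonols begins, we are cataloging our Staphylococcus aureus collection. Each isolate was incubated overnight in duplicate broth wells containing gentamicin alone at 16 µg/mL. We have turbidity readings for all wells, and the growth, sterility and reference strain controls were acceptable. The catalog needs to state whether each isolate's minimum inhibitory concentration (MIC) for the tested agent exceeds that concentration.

We will record growth as "MIC > 16 µg/mL" and clear wells as "MIC ≤ 16 µg/mL," repeating any duplicates that disagree. That inference can fail with flavonols, some of which inhibit at one concentration yet permit growth at two to four times as much. Reports of this are mixed, so it needs checking by dilution series when those compounds are tested. These wells contain only gentamicin, an aminoglycoside whose inhibition rises with concentration in routine testing. Growth at 16 therefore implies growth below it, and the existing readings answer the question.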